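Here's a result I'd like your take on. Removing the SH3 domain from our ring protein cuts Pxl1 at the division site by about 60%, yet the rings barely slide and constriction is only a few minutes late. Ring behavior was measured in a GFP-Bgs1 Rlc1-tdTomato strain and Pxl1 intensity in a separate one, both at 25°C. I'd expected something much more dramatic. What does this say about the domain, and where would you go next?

The domain helps recruit or retain Pxl1, but your movies may underestimate its importance. GFP-Bgs1 partly suppresses the ring sliding and septation defects of cells lacking Pxl1, so it could be masking yours too. Rings slide until Bgs1 starts building septum, and the fusion may be more stable or active, though that is unproven.

I'd first stain wild type and mutant with Calcofluor, each with and without GFP-Bgs1, keeping other markers identical. Count septated cells and septa more than 10% of cell length off center. A wider gap between mutant and wild type without the tag indicates suppression. Take your effect size from that pair, and leave Bgs1 untagged when filming sliding.

If the phenotype stays mild, the remaining 40% may be enough at 25°C. If your protein is Cdc15, its SH3 domain overlaps in function with that of Imp2, and Pxl1 also binds its F-BAR domain, so partial loss makes sense.

A tag on Pxl1 could also weaken its recruitment when the SH3 domain is missing, so your movie strain may retain more than you think. Measure both things in the same cells, using GFP-Pxl1 and Rlc1-tdTomato with and without the domain, and check these tags against the untagged mutant too. Compare Pxl1 at matched stages of constriction, and ask whether the dimmest rings slide most. Blot for Pxl1 and the truncated protein, since lower abundance would change the interpretation.

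Next I'd repeat the imaging after three to four hours at 36°C, with a matched wild type, because mild ring defects often grow with temperature. Follow about 30 to 50 cells per strain over three experiments, timing from spindle pole separation if you can add a marker. Score maturation time, septum appearance and constriction rate separately. Sliding happens mainly before the septum starts to grow, so an overall average can hide it.

Then test redundancy by crossing to the paralog's SH3 deletion and to fic1 and pxl1 deletions, using tetrads because some combinations may be dead. A double mutant much sicker than the pxl1 deletion alone would show that the domain does more than recruit Pxl1. Conversely, if restoring Pxl1 to the ring with a GFP-binding nanobody tether removes the delay, recruitment probably explains it.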